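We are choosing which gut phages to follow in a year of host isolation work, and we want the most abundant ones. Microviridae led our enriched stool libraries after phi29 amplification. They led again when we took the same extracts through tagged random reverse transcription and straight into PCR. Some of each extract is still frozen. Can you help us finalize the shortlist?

Rank your candidates by quantitative PCR on the unamplified extract first. Assay the leading Microviridae and tailed phages against standard curves, then compare genome copies within each donor.

Your two rankings may share a bias. Reverse transcriptase copies single-stranded DNA, and leftover tagged primer probably supplies the second tag during PCR. Microviridae can thus dominate without phi29 or a second-strand step, so their reappearance does not confirm their abundance. Reports from different groups conflict, which is another reason to let direct measurements of your own samples decide the shortlist.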